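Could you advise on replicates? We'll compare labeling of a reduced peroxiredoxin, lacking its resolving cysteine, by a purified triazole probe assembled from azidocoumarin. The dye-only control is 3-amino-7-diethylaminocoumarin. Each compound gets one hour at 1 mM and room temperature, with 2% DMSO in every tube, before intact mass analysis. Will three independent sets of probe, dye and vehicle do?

Solvent effects are the usual concern, but your DMSO is matched throughout. What caught my eye was a reactive cysteine meeting a concentrated control compound, since a control with chemistry of its own can create products that get blamed on the dye.

That happens when the control is the azide precursor. Millimolar azidocoumarin can modify this thiol within an hour, without copper or alkyne, giving a sulfenamide at the azide's mass minus N₂ and a species at −32 Da. However, the reaction needs an azide. Your control is the amine, and your purified probe's azide has become a triazole.

The amine is therefore the appropriate test of the fluorophore, and your design can stand. Prepare the three sets independently, keep incubation times equal, and compare probe with dye and vehicle within each set before averaging.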